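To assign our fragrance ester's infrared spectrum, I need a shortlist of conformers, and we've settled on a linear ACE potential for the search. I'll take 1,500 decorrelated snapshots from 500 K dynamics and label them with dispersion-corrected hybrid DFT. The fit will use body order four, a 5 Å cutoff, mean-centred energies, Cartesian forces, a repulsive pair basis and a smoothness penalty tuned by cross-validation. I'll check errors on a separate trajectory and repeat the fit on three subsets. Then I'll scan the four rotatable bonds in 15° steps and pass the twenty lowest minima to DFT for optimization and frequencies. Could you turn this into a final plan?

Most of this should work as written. Your scan will reach twists that 500 K dynamics rarely visits, so I would ask which settings govern the energy where there are no data. The smoothness penalty is one. The reference is another, since centred targets let the interaction terms average zero, whereas binding energies force them to build a deep well.

It took numerical experiment to reveal the consequence, which argument alone would not supply. With mean-centring, the predicted energy can fall where a torsional barrier should rise, even though held-out errors look slightly better. Isolated-atom references tend to preserve the barrier, perhaps because of that well. Support is limited, but choosing the lowest minima selects for exactly this error.

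Replace the centring by subtracting ground-spin-state atomic energies, calculated at your hybrid DFT level. Fit the resulting binding energies and the forces without an intercept. Before searching, check a DFT scan around each of the four bonds, and strengthen the penalty if the model shows false dips. Then send your twenty lowest minima for optimization and frequencies.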